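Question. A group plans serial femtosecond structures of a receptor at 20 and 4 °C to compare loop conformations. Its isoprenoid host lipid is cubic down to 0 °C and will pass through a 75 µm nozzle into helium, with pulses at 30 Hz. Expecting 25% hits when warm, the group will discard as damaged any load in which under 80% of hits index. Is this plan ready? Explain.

Model answer. The obvious fear, that the lipid will crystallize, can be set aside because 4 °C is within its cubic range.

The weakness is that one quality threshold covers two conditions in which the carrier may flow differently. Whenever a probe passes through more material, it meets more particles, and more often several together. Here overlapping patterns would lower the indexed share, and sound cold loads would be thrown away.

Cooling this kind of phase probably stiffens it. It extrudes wider and gathers into lumps under the pulses instead of breaking off, which can about double the hit rate, although the evidence is limited. For randomly dispersed crystals at hit fraction H, the share of hits with one crystal is −(1 − H)ln(1 − H)/H. Going from 25% to 50% hits would cut this from 86% to 69%, failing the rule, while single-crystal frames would rise from 22% to 35% of all frames.

The group should replace its threshold with indexed frames per collected frame, inspect unindexed hits for overlapping lattices, and investigate damage or false hits when indexing falls far below the formula's estimate.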